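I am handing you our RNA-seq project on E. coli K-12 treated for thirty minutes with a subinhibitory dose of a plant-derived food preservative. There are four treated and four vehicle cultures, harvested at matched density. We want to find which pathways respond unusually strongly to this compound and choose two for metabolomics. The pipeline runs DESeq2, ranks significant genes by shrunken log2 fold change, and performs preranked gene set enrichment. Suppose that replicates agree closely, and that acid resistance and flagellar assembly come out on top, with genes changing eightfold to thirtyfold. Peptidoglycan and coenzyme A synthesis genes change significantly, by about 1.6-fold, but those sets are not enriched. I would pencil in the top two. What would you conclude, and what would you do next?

Let's see what those sizes mean. Eightfold to thirtyfold is three to five log2 units, while 1.6-fold is about 0.7. With four closely agreeing replicates, I believe both. Matched density and vehicle controls also make a simple harvest or solvent artefact unlikely.

But you asked which pathways respond unusually strongly, and this ranking treats a doubling as equally remarkable in every gene. Going by the few experimental results so far in E. coli, acid resistance and flagellar genes sit under amplifying regulatory cascades and swing enormously with many mild changes in pH, growth or stress. Their messages turn over in minutes, so thirty minutes allows a large excursion. They also move as whole operons, letting one regulatory decision count dozens of times in enrichment. Peptidoglycan and coenzyme A synthesis are essential, and their transcripts generally stay within a much narrower range.

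Suppose, for illustration, that flagellar responses have a standard deviation of 2.5 log2 units across unrelated treatments. A sixteenfold change is then only 1.6 deviations. If coenzyme A genes have a spread of 0.2, your small change is 3.5 deviations, and the order reverses. Fold change shrinkage won't correct this, since it reflects uncertainty within our experiment and knows nothing about responsiveness to other treatments. Nor does absent enrichment clear those pathways, because enrichment inherits the ranking.

Could the top two still be right? Yes, particularly acid resistance if the preservative acidifies the cytoplasm. The modest biosynthetic changes could also just reflect slightly slower growth. Our single comparison cannot distinguish these possibilities, so swapping the pairs now would be another guess.

I am fairly sure we have identified the largest responses, with a substantial risk that they are generic. Before booking metabolomics, I would take a uniformly processed public K-12 expression compendium and standardize each gene's change against its own treatment-versus-control changes, putting a floor under very small spreads. Then I would rerun enrichment on all expressed genes using those scores. That should take a day or two, and the two pathways should come from that ranking.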